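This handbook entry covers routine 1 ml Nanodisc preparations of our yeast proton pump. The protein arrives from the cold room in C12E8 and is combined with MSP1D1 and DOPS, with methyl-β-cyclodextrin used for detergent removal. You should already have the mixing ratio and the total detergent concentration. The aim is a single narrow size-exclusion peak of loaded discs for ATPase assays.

1. Prewarm for 5 minutes at 30 °C. Although DOPS is fluid on ice, cold assembly gives fewer, less uniform discs.
2. Add cyclodextrin equimolar to detergent and mix immediately. Capture is fast, and lipid exchange probably needs warmth to keep up.
3. Hold at 30 °C for 15 minutes. Longer, cooler incubation is no substitute, and 40 °C risks denaturation for little gain.
4. Now chill, centrifuge and run the column cold, because assembly is finished.
5. Check peak width and activity, since the temperature effect is established only for empty discs.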